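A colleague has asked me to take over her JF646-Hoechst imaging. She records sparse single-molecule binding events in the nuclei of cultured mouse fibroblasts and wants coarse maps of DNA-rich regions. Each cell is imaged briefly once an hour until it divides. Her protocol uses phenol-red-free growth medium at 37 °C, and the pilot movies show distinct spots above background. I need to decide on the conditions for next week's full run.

This probe makes me think about the buffer. In fixed, permeabilised bacteria, leaving rhodamine–Hoechst conjugates in PBS wastes photons. There I would use 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, which brightens them without much altering their binding times.

But these cells are followed until they divide, so they are alive. The probe sits in a nuclear environment that the cell regulates, and I have no grounds to expect a gain from fixed bacteria to carry over. Hours in a nutrient-free solution with that much thiol would also harm the cells I am meant to follow. Her growth medium is the right choice.

I'll keep it at 37 °C with the usual CO₂ supply, use her probe concentration, and choose the lowest light dose that gives reliable fits. I'll keep each burst short to limit motion blur, estimate precision before merging consecutive localisations, and build one map per time point. An unilluminated field will tell me whether imaging delays division. The run can go ahead as she designed it.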